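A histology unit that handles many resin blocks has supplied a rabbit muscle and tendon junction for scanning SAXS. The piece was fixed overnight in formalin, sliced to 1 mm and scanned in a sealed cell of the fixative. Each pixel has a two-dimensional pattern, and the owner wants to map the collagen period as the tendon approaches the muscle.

Most people would first fit collagen orders at their native positions. Density repeating every D along a fibril scatters in phase when qD = 2πn, so a period of 64–67 nm puts the fifth and sixth orders near 0.48 and 0.58 nm⁻¹. This requires the repeat to retain its order and contrast. Embedding in Technovit 9100 can abolish these peaks while leaving shifted muscle peaks. This piece has only met formalin, however, so the ordinary approach holds. Fit both orders with a background in meridional sectors, and map D = 2πn/q.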